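Rabeprazole-type probes are supposed to pick out the subunit of a complex that has a reactive zinc site. From my reading, the catch is their exchangeable disulfide link. Free thiols can take over the label, leaving the target weak and a bystander marked. The remedy is to cap those thiols and label for only minutes.

What I take from this is that a label shows where it has ended up, and a longer wait gives it more chances to wander.

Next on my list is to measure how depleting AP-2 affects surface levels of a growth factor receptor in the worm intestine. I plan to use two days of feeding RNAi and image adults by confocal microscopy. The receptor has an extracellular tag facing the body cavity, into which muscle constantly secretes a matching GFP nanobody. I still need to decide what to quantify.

My wait is effectively the animal's lifetime. The membrane is where the label first lands, like the zinc site, and endosomes are the bystanders that collect it. The chemistry differs, since receptor and nanobody move together, and I have no brief labelling step to shorten. If internal green survives, whole-cell intensity will overstate the surface pool most in controls, and I could mistake blocked uptake for surface depletion.

A secreted nanobody records past surface visits, so blocking endocytosis can dim a cell. That probably explains the behaviour of DMA-1 in PVD neurons, but I need to check the intestine for myself. I'll compare summed punctate and diffuse green in controls, subtracting background from worms without the tag. I'll test the puncta for overlap with RAB-7 and AP-2 to help separate endosomes from surface clusters. Then I'll quantify membrane signal, total green and puncta density separately. If the last two fall together, my first suspect will be reduced uptake.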